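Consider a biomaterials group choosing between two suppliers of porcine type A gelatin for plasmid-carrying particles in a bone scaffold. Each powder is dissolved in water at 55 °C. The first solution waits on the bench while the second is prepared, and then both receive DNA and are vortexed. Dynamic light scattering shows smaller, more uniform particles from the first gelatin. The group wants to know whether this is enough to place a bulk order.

The comparison cannot yet rank the suppliers, because one solution had time to cool. Gelatin that receives plasmid at 55 °C can yield particles more than double the size of those formed at body or room temperature, and far less even. The waiting time alone could explain the difference.

A fair test separates dissolution from assembly. Dissolve each powder hot, then stand both gelatins and the DNA in one 37 °C bath until equilibrated. Introduce plasmid at 100 µg/mL into equal volumes of gelatin at 2–10 mg/mL, vortexing each tube at maximum speed for one minute. Record size, polydispersity and zeta potential. Compare each material at its best measured ratio just off charge neutrality, since neutral complexes aggregate and the neutral point may differ between products.

Temperature behavior is not well established across gelatins, so repeat the mixing at 23 and 55 °C to confirm it for each. Otherwise, reserve further heating for finished particles, which can be stabilized by four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C.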